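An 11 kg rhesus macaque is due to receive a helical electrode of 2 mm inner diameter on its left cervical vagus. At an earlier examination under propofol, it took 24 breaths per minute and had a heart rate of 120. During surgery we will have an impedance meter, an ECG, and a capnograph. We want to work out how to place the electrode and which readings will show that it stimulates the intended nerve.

Start with the source of the signals. A cuff can excite any nerve it surrounds. Vagal stimulation slows breathing markedly and the heart slightly, whereas sympathetic stimulation can accelerate the heart. Enclosing both may therefore turn a small cardiac fall into a rise. Either arrangement conducts, so the expected impedance of about 2.4 ± 1 kΩ at 1 kHz cannot distinguish them.

Now add the anatomy. The rhesus sympathetic trunk usually borders the vagus and is sometimes fused to it. Wrapping the undisturbed cord can thus enclose both, and it follows that separation must come first.

Bluntly isolate about 3 cm with vessel loops and inspect the trunk's full course under magnification, reading its absence as possible fusion. Draw a free trunk aside. Where it is joined, delicately open the shared adventitia or epineurium and part the nerves, leaving the fascicles whole. Fit both contacts followed by the anchor, keeping the trunk out of all three.

Signal size then determines the readout. A cardiac fall of a few percent is only about five beats from 120, so bradycardia is a poor target and no reason to increase current. Breathing may drop by half, provided it is spontaneous and the anesthetic, here propofol, preserves the response.

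Latency determines duration. Since slowing begins after about 15 seconds, test before closing with 30-second biphasic trains at 30 Hz and 100 µs per phase, bracketed by rests of at least 30 seconds.

Raise the current from 0.2 mA and calculate 100 × (rate − baseline) / baseline. Respiration must reproducibly fall more than 20%, typically at 0.8–1.2 mA. If the baseline is again 24, that means fewer than 19.2 breaths per minute. Tachycardia suggests sympathetic capture, so inspect, reseat, and retest.

From about two weeks, use awake 10-second trains, seeking reduced nasal expired carbon dioxide near 0.5–1 mA and halting for discomfort.

These premises have limited support, especially the reversal, so repeat the trains in this animal. They cannot exclude intravagal sympathetic fibers and may not extend to the right side, other anesthetics, or other species.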